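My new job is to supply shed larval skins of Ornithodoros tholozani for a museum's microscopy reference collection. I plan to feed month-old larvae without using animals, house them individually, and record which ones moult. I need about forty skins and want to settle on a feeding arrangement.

Most people would reach for a membrane feeder, as they would for nymphs or adults. Yet working experience says these larvae feed badly on one, and without a meal I get no skin. Submerging them in blood does produce engorgement and moulting, with average losses under one in ten, although it isn't proven the better route. I'll leave groups of five overnight at 35°C in 100 µL of heparinized bovine blood, give them three rinses in phosphate-buffered saline, and dry them. Then I'll tube the engorged ones separately and wait for their skins.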